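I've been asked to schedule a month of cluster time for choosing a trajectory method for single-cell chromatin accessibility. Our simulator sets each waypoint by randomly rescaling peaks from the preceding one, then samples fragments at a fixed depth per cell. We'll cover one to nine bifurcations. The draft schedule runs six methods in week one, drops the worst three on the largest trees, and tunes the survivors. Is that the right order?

The obvious fear is that larger datasets will be more thinly sequenced, but depth per cell is fixed.

I'm less comfortable making an irreversible cut on the most elaborate synthetic cases. A process that looks only one step back has no way to avoid places it has already visited. As the steps multiply, things labelled as distant may end up alike, and methods get punished for reporting what is really in the data.

Our waypoints are made that way. If unrelated branches reach similar accessibility profiles, week one would eliminate the methods most sensitive to those contacts, possibly including the best for real diverging lineages. No later tuning would bring them back. I don't know that our simulator does this, but Splatter's paths mode does for expression, increasingly with each added bifurcation and at very unequal cost to different methods.

So week one goes to checking the trees. I'll calculate the fraction of nearest-neighbour edges between branches with no shared branchpoint, using normalized accessibility and every embedding. It's an unvalidated diagnostic, but overlap throughout would point to the generator, and overlap in just one embedding to that embedding. In week two, all six methods run on the levels where overlap is rare. Week three repeats the checks and comparison with a differently designed simulator, holding cells per branch constant. Only then will I drop the methods that trail on both, leaving week four for tuning.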